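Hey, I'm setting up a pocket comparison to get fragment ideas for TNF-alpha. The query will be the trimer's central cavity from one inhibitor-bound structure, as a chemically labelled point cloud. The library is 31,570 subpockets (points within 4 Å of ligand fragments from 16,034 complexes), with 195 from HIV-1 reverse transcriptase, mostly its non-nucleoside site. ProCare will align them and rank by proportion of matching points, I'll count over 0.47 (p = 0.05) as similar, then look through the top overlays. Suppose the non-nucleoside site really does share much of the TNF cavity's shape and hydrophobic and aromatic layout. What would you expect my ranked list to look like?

Think about what a fragment experiences in the non-nucleoside site. It sits buried among aromatic and aliphatic side chains, in a pocket held open by the inhibitor. That pocket would collapse if the ligand left, but your coordinates freeze it in the bound state, and the same holds for the TNF cavity. Nothing relaxes during extraction or alignment, so both are compared in the state you care about.

Trimming to 4 Å leaves only the fragment's immediate surroundings, which raises the question of whether a small patch can score well against a whole cavity. A large size mismatch would hurt under a symmetric score, but ProCare aligns locally and normally weights its score toward the smaller cloud. The patch only needs to find a corresponding corner of TNF. Some tiny, featureless hydrophobic patches will fit too, but they should add clutter without erasing a real match, and you can spot them in the overlays.

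Reverse transcriptase also gets 195 chances to appear by luck. If the nominal 5% rate applies, roughly 1,600 library entries would pass, including about ten of those 195. However, it makes up only 0.6% of the library, so chance would put about one entry or none in the top hundred. Similar structures tend to pass together, but repetition does not raise their typical score. High scores across chemically different inhibitors would be hard to explain by numbers alone.

Given the resemblance you describe, I'd expect a long, mixed list with non-nucleoside subpockets recurring near the top and clearly overrepresented above 0.47, as a rough guess dozens rather than ten. Other buried hydrophobic sites will be interspersed and may take first place, while some reverse transcriptase entries will miss because they cover a different corner or conformation. The well-overlaid aromatic fragments from non-nucleoside inhibitors would be sensible candidates to test on TNF.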